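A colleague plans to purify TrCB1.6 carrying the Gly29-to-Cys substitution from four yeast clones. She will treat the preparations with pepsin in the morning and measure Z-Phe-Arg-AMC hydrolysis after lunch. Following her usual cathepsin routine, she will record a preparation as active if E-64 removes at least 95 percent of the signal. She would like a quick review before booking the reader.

That cutoff would reject good preparations, because roughly a third of this mutant's activity withstands even 100 µM E-64. The enzyme is also unstable and peaks within five minutes of activation, so she should try assaying immediately. She needs the inactive parent, processed identically, and a pepsin-only mock on the plate. Inhibition should be measured separately, against vehicle samples held equally long. She should drop the cutoff and accept each preparation that cleaves substrate while parent and mock stay at background.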